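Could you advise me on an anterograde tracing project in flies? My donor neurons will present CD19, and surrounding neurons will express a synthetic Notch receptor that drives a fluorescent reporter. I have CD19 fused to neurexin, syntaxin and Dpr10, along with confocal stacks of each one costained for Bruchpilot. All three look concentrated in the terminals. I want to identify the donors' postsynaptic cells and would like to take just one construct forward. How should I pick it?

Most people would take the best Bruchpilot overlap, but all three fusions can label unconnected cells despite that enrichment, probably through nonsynaptic contacts. Add synaptobrevin and syndecan fusions, which are likelier to be selective, and decide by a wiring test. Express each in one olfactory receptor neuron class, with receptor in projection neurons across many glomeruli and a membrane-bound reporter. Count labeled uniglomerular cells whose dendrites lie outside the donor glomerulus. Keep only ligands that stay at driverless background. Experience varies among labs, so verify even those two in your hands.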